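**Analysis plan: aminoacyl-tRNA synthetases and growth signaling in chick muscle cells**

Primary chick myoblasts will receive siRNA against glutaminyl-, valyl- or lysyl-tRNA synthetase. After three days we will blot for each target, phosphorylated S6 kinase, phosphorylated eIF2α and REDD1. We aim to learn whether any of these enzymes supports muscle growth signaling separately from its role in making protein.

**Basis for interpretation.** Each knockdown will be classified by directly measured synthesis. In human U2OS cells, three days of glutaminyl-tRNA synthetase depletion lowers synthesis by about 70% without raising eIF2α phosphorylation or lowering REDD1. If that reflects too little uncharged tRNA to trigger GCN2, together with adjusted REDD1 turnover, myoblasts could plausibly conceal a defect too. Depletion efficiency will not serve as a substitute, as equally thorough loss of the leucyl enzyme leaves U2OS synthesis intact.

**Labeling.** On day three, sister cultures will receive [³⁵S]methionine/cysteine for two hours in medium with full nutrients and serum. We will include non-targeting siRNA cultures and background cultures given 100 µM cycloheximide 30 minutes before the label. Protein will be acid-precipitated and counted.

**Calculation.** After counts are normalized to cell number, relative synthesis will be calculated as (knockdown − background)/(non-targeting − background).

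**Inhibitor comparison.** Where synthesis falls, we will ask whether general inhibition of similar depth and duration produces the same signaling change. Our chosen approach is to titrate cycloheximide across all three days, replacing drug and medium daily, and to confirm with lactimidomycin. The series will start around 10 µM, which can reduce protein accumulation by roughly 85% over that period. Accumulation is only an approximate guide to synthesis rate, and the dose will be adjusted for myoblasts.

**Signaling.** Phosphorylated and total S6 kinase will be reported separately. Prolonged cycloheximide lowers the total and raises the phosphorylated fraction, whereas glutaminyl enzyme depletion in U2OS cells lowers phosphorylation with the total unchanged. Even a large synthesis deficit will therefore not be assumed to explain a signaling effect.

**Decision rule.** Knockdowns with intact synthesis will proceed straight to interpretation. Any with reduced synthesis will go through the inhibitor comparison first, regardless of their eIF2α and REDD1 bands.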